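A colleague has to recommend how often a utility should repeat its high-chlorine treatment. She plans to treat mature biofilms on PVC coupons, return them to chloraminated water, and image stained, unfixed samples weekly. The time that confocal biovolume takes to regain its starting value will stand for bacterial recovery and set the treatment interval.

**Review:** This plan could space treatments too far apart. Biovolume can register the loss during high chlorine yet miss later increases in cells. That shortfall, along with hollow-looking large clusters, is known from one chloraminated supply, chiefly in heavy biofilm, so she should allow for it here. Dye may be missing the interiors, or the matrix that supplies most of the signal may recover more slowly than the cells.

She should halve every coupon, including those taken before treatment. One half goes to the microscope. The other is sonicated, scraped and rinsed into filtered, dechlorinated tap water for intracellular ATP and flow cytometry of total and intact cells. She should plot each per area against time.

Is this certain to give the right recovery time? No. Counts and ATP reveal the missed increases under either explanation, but lysis, leftover clumps and extracellular DNA can bias them, so handling should be identical throughout.

I recommend approval with the interval based on when counts and ATP return to their pretreatment levels.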